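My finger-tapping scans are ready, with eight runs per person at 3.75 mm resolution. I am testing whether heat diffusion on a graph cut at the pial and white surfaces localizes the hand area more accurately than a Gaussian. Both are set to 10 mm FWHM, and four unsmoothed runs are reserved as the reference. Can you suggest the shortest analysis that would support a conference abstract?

A quick head-to-head could mistake weaker smoothing for better localization, because your cut graph averages far fewer of these coarse voxels at 10 mm. Filter many unit-variance white noise images through each person's pipelines and take the gray matter median of 1/output variance, the effective voxel count. Find the smaller Gaussian giving diffusion's count, and verify this approximate match using real residual variance. Score that Gaussian, diffusion and unsmoothed data against your reserved runs. Claim an anatomical benefit only if diffusion beats the matched Gaussian, and improved agreement only if it also beats no smoothing.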